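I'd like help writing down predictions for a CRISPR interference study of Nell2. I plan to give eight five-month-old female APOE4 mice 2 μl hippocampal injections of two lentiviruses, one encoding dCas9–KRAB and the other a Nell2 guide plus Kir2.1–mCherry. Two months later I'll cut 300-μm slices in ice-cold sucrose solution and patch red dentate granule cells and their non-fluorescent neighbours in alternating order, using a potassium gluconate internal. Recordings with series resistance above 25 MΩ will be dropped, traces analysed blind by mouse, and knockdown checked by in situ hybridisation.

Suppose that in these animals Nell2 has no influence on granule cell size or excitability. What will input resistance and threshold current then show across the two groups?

Let's list what a red cell carries that its neighbour may lack. First come lentivirus, mCherry and, if co-infected, dCas9–KRAB. These could stress a neuron and alter its size or excitability, but granule cells generally tolerate them, so we'd expect small shifts at most. Injection injury, cold sucrose and the gluconate internal are shared by both groups.

Then we reach Kir2.1, which travels with the red label. It is an inwardly rectifying potassium channel, open around rest, and its overexpression is a standard way to silence neurons. Would it matter in granule cells, which already rest quite negative? As a rough illustration, a 250 MΩ cell has 4 nS of resting conductance, so just 4 nS more halves its input resistance, even if the resting potential barely moves. That is well within reach of overexpression. Every red cell gets the channel, whether or not it also received dCas9–KRAB, and neither blinding nor in situ hybridisation separates its effect from the knockdown.

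So even with Nell2 doing nothing, we should predict lower input resistance and higher threshold current in red cells, probably with a somewhat more negative resting potential. That could easily be misread as Nell2 knockdown reducing excitability. To test Nell2, we should replace Kir2.1–mCherry with plain mCherry and compare against red cells carrying a non-targeting guide, with dCas9–KRAB in both. If Kir2.1 must stay, it needs to be in that control too, and only then would we predict no difference.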